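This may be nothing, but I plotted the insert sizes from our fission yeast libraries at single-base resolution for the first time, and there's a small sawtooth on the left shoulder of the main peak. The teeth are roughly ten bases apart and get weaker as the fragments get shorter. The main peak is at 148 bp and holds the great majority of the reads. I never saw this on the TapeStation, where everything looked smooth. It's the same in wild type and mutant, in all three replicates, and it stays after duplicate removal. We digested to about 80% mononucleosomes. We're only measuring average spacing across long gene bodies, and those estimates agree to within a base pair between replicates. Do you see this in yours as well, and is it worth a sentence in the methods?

That sawtooth is a normal, well-known feature of MNase libraries. DNA at the nucleosome edges transiently unwraps, and MNase nibbles inward, pausing at histone contacts about once per helical turn. That gives teeth roughly ten bases apart, fading as fewer particles are trimmed that far. The TapeStation simply lacks the resolution to show them.

A dominant 148 bp peak, the same pattern in both genotypes and spacing that agrees within a base pair all say that your libraries are fine. Trimming shifts individual midpoints by a few bases in either direction, which blurs the peaks slightly without changing their average spacing. There's no need to alter the digestion or filter out the teeth.

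It doesn't need a mention, but these details are useful to include:

- Give the extent of digestion, about 80% mononucleosomes, and the modal insert size.
- State the fragment length range you analysed and how you calculated spacing.
- Put the overlaid insert size distributions in the supplement, since they show that wild type and mutant were digested comparably.

If you'd like a sentence for that legend, try: "Insert sizes peaked at 148 bp, with a minor periodicity of about 10 bp among shorter fragments, consistent with MNase trimming of nucleosome ends."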